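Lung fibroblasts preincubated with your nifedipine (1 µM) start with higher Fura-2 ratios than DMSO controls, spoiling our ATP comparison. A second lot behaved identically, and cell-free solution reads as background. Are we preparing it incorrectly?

Probably not. Two matching lots make a bad batch unlikely, and the blank argues against fluorescence from the solution. My best bet is nifedipine itself, which can raise calcium in some lung fibroblasts even at 1 µM, apparently independently of L-type channels. The mechanism is uncertain.

First, load untreated cells, allow 20 to 30 minutes for de-esterification, and record two minutes of drug-free baseline. Keep recording while adding nifedipine or DMSO, sampling every 5 to 10 seconds over your usual preincubation time. A real calcium rise should raise 340 and lower 380. If it does, repeat in calcium-free buffer with 0.5 mM EGTA. Losing the rise points to influx, while persistence suggests store release or slower clearance. If nothing changes, suspect the original handling, and add drug only after loading, with matched timing, temperature and DMSO (0.1% or less).

A cell-free blank can't exclude drug fluorescence inside cells or altered dye loading, so give cells without Fura-2 the same preincubations and image them at your usual settings. If the treated cells are brighter, subtract each group's own background at 340 and 380 nm before calculating ratios. Check your existing raw images too, since weak loading magnifies background errors.

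The preparation detail that matters most is light, which would affect both lots equally. Nifedipine degrades in room light and under Fura-2's UV excitation, so use fresh dilutions in foil and keep exposures short.

If the rise is real, a smaller ATP response won't show L-type involvement, and subtracting the offset can't undo altered stores or signalling. Instead, apply 50 mM KCl, replacing NaCl. If cells ignore it but respond to ATP, an L-type contribution is unlikely. If they respond, try 1 µM isradipine or 10 µM diltiazem against both stimuli, first checking that the blocker alone leaves calcium flat. Cal-520 offers a check without UV, provided you record through the drug addition.

For the ATP comparison, report baseline, absolute peak and change in ratio for each coverslip. Avoid dividing by baseline, since the higher starting value alone would make nifedipine look inhibitory.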